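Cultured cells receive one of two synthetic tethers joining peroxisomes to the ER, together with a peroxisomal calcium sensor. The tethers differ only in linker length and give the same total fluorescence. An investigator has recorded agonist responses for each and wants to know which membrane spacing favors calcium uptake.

**1. Why should the comparison be repeated with ACBD5 depleted?**

This native tether maintains contacts that can mask differences. Both constructs might enhance uptake while it is present, yet only one might restore uptake without it. Combine control or ACBD5 siRNA with each tether and a non-bridging control. Verify knockdown, then test the tether-by-depletion interaction across independent transfections.

**2. Does equal fluorescence leave spacing as the only variable?**

No. One linker may leave much of the protein off target, while another targets well and draws peroxisomes toward the nucleus, where the ER may behave differently. Measure each cell's fraction of tether on peroxisomes and their distance from the nucleus. Compare constructs where peroxisomal signal and position overlap.

**3. When can spacing be credited?**

Electron microscopy must show different gaps, with targeting, position, contact extent and cytosolic responses all comparable. Anything less supports only a construct effect. Matching is an untested precaution, so examine whether your result survives it. No optimal gap has been established.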